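Laboratory stocks have abilities that nobody chose them for, and we tend to attribute the consequences to our experiments. Take E. coli, used as a factory for supposedly unmodified proteins. Its products can already bear phosphate, probably from its own kinases. Add your favourite kinase, detect that phosphate, and you announce a false substrate.

Or take fission yeast, where some genes cheat at inheritance by killing spores that lack them. An ordinary stock can acquire an antidote, probably when a related gene copies part of the cheat. Cross that stock, and you underestimate the cheating.

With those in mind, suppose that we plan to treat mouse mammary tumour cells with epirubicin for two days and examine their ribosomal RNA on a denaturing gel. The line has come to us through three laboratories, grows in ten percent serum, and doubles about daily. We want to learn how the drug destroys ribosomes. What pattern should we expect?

A stock that has travelled so far has had many chances to pick something up, and our gel will display the work of everything in the flask. The yeast gained a gene variant, but a mammalian culture can gain a whole organism, Mycoplasma. So our prediction depends on what is living there.

You might expect real biology to give crisp bands and contamination to give a mess. In fact, clean cells under chemotherapy typically give a haze between 28S and 18S and below 18S. In ovarian cancer cells given doxorubicin, infection can replace that haze with a few sharp bands, by an unknown mechanism. For our mouse cells, that's grounds for suspicion only, but it could send us hunting for a selective nuclease on false evidence.

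Expect a smear, then, and take it seriously if it deepens with dose and time while controls stay intact. If you see sharp bands, however reproducible, run a Mycoplasma PCR on those cultures before proposing any mechanism. An untreated baseline helps the kinase biochemist, but can't clear your cells. After a positive test, repeat with uninfected cells, and investigate specific cleavage only if the bands are still there.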